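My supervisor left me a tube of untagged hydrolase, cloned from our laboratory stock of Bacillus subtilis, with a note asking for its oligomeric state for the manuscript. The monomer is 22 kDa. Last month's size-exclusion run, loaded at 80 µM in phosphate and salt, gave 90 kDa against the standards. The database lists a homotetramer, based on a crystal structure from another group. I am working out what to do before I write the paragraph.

Ninety divided by 22 is about four, which matches the crystal, yet I could get that number from a 132 kDa hexamer. Compact or dissociating assemblies elute late, and calibration alone can be off by about a quarter. I need evidence that separates four from six.

First, is ours really the crystallised protein? Laboratory strains differ, so I will sequence our insert and compare every residue, especially cysteines. A single one can redirect assembly. I do not know how often that happens, but a gel will tell me whether to pursue it. I will run SDS-PAGE with and without reductant. A band near 44 kDa that disappears on reduction would indicate linked dimers, which might assemble further. In that case I will compare native masses with and without DTT, or make a variant lacking the cysteine.

Next comes the deciding measurement, which is weighing individual species. I will exchange into ammonium acetate for native mass spectrometry across roughly 0.2–40 µM, treating abundances as relative. Mass photometry near 100 nM will give a second view in phosphate, although it will miss my monomer. Multi-angle light scattering would remove the shape bias too, but would average anything unresolved.

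I will vary both concentration and time after dilution. If proportions shift, there is an equilibrium, and any dimerisation step can be fitted with Kd = [monomer]²/[dimer]. If coexisting species stay in fixed proportions, I will suspect covalent or kinetic trapping.

Should we add small-angle X-ray scattering, I will fit the full curve with mixtures that include a hexamer. Forward scattering inherits concentration errors and could simply second a wrong column estimate. AlphaFold Multimer will only supply candidates: I will try several copy numbers and check models above ipTM 0.85 for clashes or incomplete symmetry.

After comparing methods at similar concentrations, I will report each species with its concentration, buffer, redox state and sequence variant. For today, 90 kDa is an apparent mass and the tetramer is provisional.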